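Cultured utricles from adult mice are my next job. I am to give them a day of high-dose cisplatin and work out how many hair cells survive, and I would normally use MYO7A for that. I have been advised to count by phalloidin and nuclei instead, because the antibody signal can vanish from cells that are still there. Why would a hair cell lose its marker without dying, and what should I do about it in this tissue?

The likeliest answer is that the cell stops replacing the protein. In neonatal mouse cochlear explants, cisplatin suppresses hair cell protein synthesis within 4 h, so ordinary turnover would gradually empty the MYO7A pool. Faster degradation or a masked epitope could also explain it, but structural counting works under any of these.

The effect itself is clear in those explants. A day at 500 μM leaves MYO7A barely detectable, nearly all hair cells remain with normal nuclei, and a day without drug brings the staining almost fully back. Adult utricles are untested, so I will treat a missing signal in mine as ambiguous.

What matters most, then, is a count that does not need the antibody. I will set up at least four utricles per condition, with untreated controls and a parallel treated set given 24 h of washout.

I will borrow the cochlear staining recipe. That means 25 min in 3% formaldehyde, then 1 h in PBS with 1% BSA, 3% donkey serum and 0.2% saponin. I will leave anti-MYO7A (1:100) and anti-cleaved caspase-3 (1:200) on overnight, apply secondaries (1:100) with 0.25 μM phalloidin for 1–3 h, and finish with Hoechst. My confocal stacks will include high-gain MYO7A, and I will use side views so that caspase-positive supporting cells are not mistaken for dying hair cells.

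A utricle has no basal turn, so I will sample equal areas from matched regions. I will count every treated and control field twice, once by MYO7A and once by phalloidin plus intact nuclei. Agreement would mean that MYO7A is adequate for this condition. A higher structural count after treatment would mean that the antibody is missing cells, and I would confirm that by looking for persisting cells and returning signal in the washout set. My survival figure will be the treated structural density divided by the control structural density.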